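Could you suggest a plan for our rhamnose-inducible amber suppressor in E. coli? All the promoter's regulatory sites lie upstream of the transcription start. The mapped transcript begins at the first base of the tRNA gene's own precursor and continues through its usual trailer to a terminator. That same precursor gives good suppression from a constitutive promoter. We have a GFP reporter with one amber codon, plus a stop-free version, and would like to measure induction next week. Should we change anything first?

A hasty redesign would add a self-cleaving ribozyme when there is no foreign RNA to remove. Trouble can arise when an operator is transcribed onto a suppressor's 5′ end, where it may abolish activity despite RNase P. That calls for a hammerhead cutting immediately before the tRNA. Your regulatory sites are not transcribed, and your precursor already works, so use the construct as it stands.

1. Grow replicate cultures carrying the suppressor and amber reporter, with and without rhamnose. Avoid glucose, which represses this promoter.
2. Include reporter-free cells for background, the amber reporter alone for basal readthrough, and the constitutive suppressor as a positive control.
3. Run stop-free GFP in both conditions to reveal any general effect of rhamnose on fluorescence.
4. Read cultures at comparable growth stages, divide fluorescence by optical density, and subtract the reporter-free value.
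5. Divide induced by uninduced signal, and report both values alongside the ratio.

Modest induction would be unsurprising when only the tRNA is regulated. If the uninduced signal is indistinguishable from background, use a more sensitive assay before quoting a fold change.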